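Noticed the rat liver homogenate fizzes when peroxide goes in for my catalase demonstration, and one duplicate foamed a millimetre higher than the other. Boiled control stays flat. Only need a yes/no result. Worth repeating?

No, there's no need to repeat it. Fizzing in both duplicates with a flat boiled control is a clear yes for catalase activity. A millimetre of foam is ordinary variation from pipetting, mixing or bubble size.

If you're showing it to an audience later, keep the homogenate on ice and add a drop of washing-up liquid to every tube so the foam lasts longer.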